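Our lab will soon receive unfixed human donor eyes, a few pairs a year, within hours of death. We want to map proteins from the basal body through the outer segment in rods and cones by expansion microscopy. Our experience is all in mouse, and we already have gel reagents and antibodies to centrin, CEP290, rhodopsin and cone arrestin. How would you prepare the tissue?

Start from the fact that you need two very different materials to survive together in a new species. Stabilization is often kept minimal so that a specimen will swell freely, but what suffices for a compact protein assembly may be too little for closely packed membranes.

Your outer segments are the vulnerable part. In dogs, the mouse fixation of 15 minutes in 4% paraformaldehyde (PFA) leaves them severely distorted beside normal-looking cilia, probably because the stacks are poorly held. Human tissue may share this weakness, and you could lose scarce samples or attribute the damage to the donor's condition.

I would begin with the dog schedule. Take off the cornea, lens and vitreous, fix the eyecup in 4% PFA for 3 hours, and move it to 2% PFA for 24 hours. In dog, this keeps outer segments in better shape with no detectable change in expansion or ciliary protein localization. Since human retina may respond differently, fix your first donor's other eye briefly for comparison. Judge both against unexpanded sections, which will also reveal post-mortem damage. Continue with long fixation if outer segments are better, expansion is near fourfold, and centrin lies inside the axoneme with CEP290 outside.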